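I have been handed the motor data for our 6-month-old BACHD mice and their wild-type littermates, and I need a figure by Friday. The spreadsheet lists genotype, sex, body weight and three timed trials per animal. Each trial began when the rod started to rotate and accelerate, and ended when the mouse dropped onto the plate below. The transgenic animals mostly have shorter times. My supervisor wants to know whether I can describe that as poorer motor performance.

A time can flatter an impaired mouse when sliding or rushing gets it to a goal sooner. BACHD mice aged 2 to 12 months can beat controls on poles and beams, as can young N171-82Q mice on poles. Labs disagree, so for those tasks I would pilot the model and age, and count errors.

My clock, though, stopped at a fall. This is a rotarod, with no finish to rush toward. I will average each mouse's trials, compare genotypes allowing for sex and weight, and read shorter times as poorer performance.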